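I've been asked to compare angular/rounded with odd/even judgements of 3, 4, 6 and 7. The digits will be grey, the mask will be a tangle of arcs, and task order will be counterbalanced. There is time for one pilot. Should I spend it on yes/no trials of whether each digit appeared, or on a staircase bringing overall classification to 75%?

Practice is the obvious worry, but counterbalancing spreads it over both tasks.

What bothers me more is that my categories may differ in something besides the property being judged. Anything extra that feeds a score can pass for the thing it was meant to measure. In brain imaging, enlarged fluid cavities may both dilute spinal fluid proteins and contaminate scans of nearby tissue, possibly creating an apparent link between protein loss and damage.

My extra quantity is visibility. Arcs might hide 3 and 6 better than 4 and 7. An observer who says "rounded" after seeing nothing would then be right more often than not, whereas parity puts 3 and 6 on opposite keys. Shape would probably come out ahead, and I would credit faster processing. A staircase could reach 75% with all this intact.

So I'll take the yes/no pilot, because sharing a mask doesn't make two judgements comparable unless it hides the items about equally. I'll make half the trials blank, jitter the mask's position, and interleave the digits at delays spanning chance to ceiling. For each observer and digit, I'll calculate d′ = z(hits) − z(false alarms), and compare at the middle delays. Then I'll raise the contrast of poorly detected digits, retest, and fix those values across tasks. This should remove the clue, but the remedy is untested, so I'll keep a detection block in the main experiment.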